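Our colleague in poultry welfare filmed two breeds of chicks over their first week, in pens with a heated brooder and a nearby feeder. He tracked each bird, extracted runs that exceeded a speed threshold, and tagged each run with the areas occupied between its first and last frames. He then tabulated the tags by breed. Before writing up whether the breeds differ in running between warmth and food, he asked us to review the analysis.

Most people would start by tagging the detected frames, as he did, and this does show where chicks move fast. It cannot establish where they came from or ended up. A chick may rush out of the brooder, drop below threshold and walk the remaining distance to the feeder. That journey is tagged brooder-only. If one breed slows earlier, it will seem to stay near the heat even when both make the same trips.

The essential revision is to tag the runs again with the surrounding track included. We recommend this sequence.

1. Join fragments of a single movement, for example those less than 0.8 s apart. Calculate run number, speed and duration now, before adding frames.

2. Cut out the track from 1 s before each run to 1 s after it. Draw the earlier, fast and later portions in three colors.

3. Tag both the run and the longer track as brooder, feeder, both or neither. Record the order of visits if direction matters.

4. Check the margin, which is only a starting guess for chicks. Find when run-aligned speed returns to baseline, confirm on video, and repeat at 0.5 and 2 s. Flag windows containing another run or a disturbance.

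5. Tag equally long windows without runs, matched for bird, observation period and starting area. These show how many areas a chick touches simply because it is watched for longer.

6. Fit a multilevel multinomial model to each set of tags: log[P(category)/P(neither)] = breed × day + bird-specific intercept and day slope. Account for shared pens too. Compare predicted probabilities, because a rare reference category in one breed can make coefficients misleading.

7. Present both analyses, and verify that pen dimensions and area sizes match between breeds.

The number of missed journeys cannot be predicted in advance. If the video shows that his detected runs already stretch from rest to rest, his original tags can stand. Otherwise, claims about travel should come from the longer tracks.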